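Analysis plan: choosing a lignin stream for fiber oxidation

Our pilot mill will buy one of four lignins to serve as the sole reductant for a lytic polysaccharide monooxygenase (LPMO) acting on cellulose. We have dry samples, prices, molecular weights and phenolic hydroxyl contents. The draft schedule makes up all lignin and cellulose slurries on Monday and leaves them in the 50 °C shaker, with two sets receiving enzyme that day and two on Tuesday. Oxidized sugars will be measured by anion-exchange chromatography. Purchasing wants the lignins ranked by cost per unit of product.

The ranking requires a change of schedule: every slurry will be made up when its enzyme is added. A day in warm buffer with cellulose can lower the later oxidized sugar yield, even with nothing removed. Tuesday's lignins could therefore look expensive merely because they waited. Soluble phenolics appear to carry electrons to the enzyme, but extra time for them to dissolve should not be counted as a benefit.

1. Weigh all lignins ahead and store them dry, without rinsing. Soaked, washed lignin supports very little activity. Note which candidates combine low molecular weight with abundant free phenolic groups, since these are the most promising.
2. On each run day, assemble replicates of all four candidates. Combine lignin at 10 mg/mL, phosphoric acid swollen cellulose at 2% w/v, pH 5 buffer and 25 mg LPMO per gram of cellulose. Keep the time from wetting to enzyme addition brief and uniform, and retain both liquid and solids. If a run is delayed, postpone its wetting too.
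3. Include no-enzyme blanks for each lignin, a no-donor blank and a 1 mM ascorbate reference. Ascorbate should give more product and some extra peaks.
4. Shake for 24 hours at 50 °C, adjusting conditions if our enzyme requires it.
5. Sum the oxidized sugar peak areas and correct for the blanks. Divide the cost of the lignin in each tube by that area, then rank the candidates from lowest to highest, reporting replicate spread.

Evidence for the timing effect is narrow and laboratories' results are mixed, so we will check it before advising the mill. If production requires a slurry holding tank, we will run the leading candidates both held and fresh, in replicate, with equal time after enzyme addition. The cost estimate will carry over only if the corrected held area divided by the corrected fresh area is near or above one.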